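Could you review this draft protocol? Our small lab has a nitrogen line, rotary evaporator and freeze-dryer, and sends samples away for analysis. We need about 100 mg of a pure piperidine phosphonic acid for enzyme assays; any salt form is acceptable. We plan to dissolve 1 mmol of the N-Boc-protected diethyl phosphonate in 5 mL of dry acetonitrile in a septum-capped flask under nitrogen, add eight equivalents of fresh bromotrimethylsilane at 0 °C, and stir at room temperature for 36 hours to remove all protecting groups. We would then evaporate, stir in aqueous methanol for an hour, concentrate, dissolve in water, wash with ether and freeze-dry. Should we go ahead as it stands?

Eight equivalents of bromotrimethylsilane should be ample for two ethyl esters and a Boc group, and aqueous methanol will readily hydrolyze the silyl esters. Scale is no concern either, since 1 mmol of a simple piperidine phosphonic acid corresponds to roughly 250 mg of hydrobromide.

The difficulty is what else stays in the flask. Ester cleavage releases two equivalents of bromoethane, about 0.4 M here, and a septum will retain most of it. Meanwhile, the nitrogen is losing its protection. It would be safe if it remained a silyl carbamate or became fully protonated, but fresh reagent in dry solvent does not guarantee enough HBr for protonation. Any free or N-silyl piperidine would spend up to 36 hours with an alkylating agent in a good solvent for substitution.

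I cannot predict how much N-ethyl product would form, but your workup would remove none of it. Like your target, it is a nonvolatile, water-soluble salt. You would discover it only after outside analysis, have little means of separating it, and risk assaying a close analogue with its own activity.

Hot aqueous acid avoids this by keeping the amine protonated while removing both kinds of protecting group. The carbon-phosphorus bond ordinarily survives, and you can accept the hydrochloride. This assumes your molecule has no acid-sensitive features beyond those you describe.

The risk of inseparable N-ethyl contamination is enough that I would change the protocol. Reflux in 6 M HCl overnight in a fume hood, evaporate repeatedly from water, then wash with ether and freeze-dry as planned. Before the assays, send a sample for proton and phosphorus NMR to confirm that no monoethyl ester remains.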